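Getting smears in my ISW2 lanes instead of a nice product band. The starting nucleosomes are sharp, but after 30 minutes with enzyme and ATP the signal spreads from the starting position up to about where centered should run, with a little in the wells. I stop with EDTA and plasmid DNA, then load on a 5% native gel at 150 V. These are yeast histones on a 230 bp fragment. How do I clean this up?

Most likely you're seeing a mixture of positions, since the smear ends where centered nucleosomes should run. Sliding may be incomplete, or the products may drift in a warm gel, as yeast nucleosomes are relatively unstable. The signal in the wells suggests some ISW2 also stays bound.

First, run at 80 to 100 V in the cold room, using a prerun gel and chilled 0.25 to 0.5× TBE. Compare 10, 30 and 60 minutes alongside a control with enzyme but no ATP. Split each sample between your usual stop and one with three to five times more plasmid, leaving both on ice for ten minutes. Keep EDTA just above the magnesium concentration, and load in about 5% glycerol.

If the smear tightens with time, sliding was incomplete, so go longer with fresh 1 mM ATP or double the enzyme. If extra plasmid helps or the control smears, bound ISW2 is responsible, so keep the stronger stop and use less enzyme. If every lane is sharp, it was probably heat. Increasing free DNA means nucleosomes are falling apart, so try 25 °C with 0.1 mg/mL BSA.

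If nothing helps, try Xenopus histones on the same DNA, which usually give tighter bands, or quantify loss of the starting band if you need yeast histones.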